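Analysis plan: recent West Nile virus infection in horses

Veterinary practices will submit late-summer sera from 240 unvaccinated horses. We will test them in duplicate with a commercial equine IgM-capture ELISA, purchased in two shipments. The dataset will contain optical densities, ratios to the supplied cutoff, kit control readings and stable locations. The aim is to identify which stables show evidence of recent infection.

Colour develops when captured IgM holds antigen, which in turn holds the detection reagents. A blank well therefore means either no detectable specific IgM or a failed reagent. Kit controls cannot always separate these possibilities, because surrogates such as biotinylated IgM develop colour without antigen or detection antibody.

Every plate from both shipments will therefore carry independently confirmed, weakly positive West Nile IgM horse serum and a negative serum. Negatives will enter the analysis only when that positive reads positive. Otherwise, they will be coded as unverified and retested, whatever the kit controls show.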